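Three species, with one sequence apiece, can give decisive evidence of faint ancient interbreeding. Other trios may concur, yet the evidence can vanish when more species enter the model, possibly because population sizes are poorly estimated. Precision within a setup does not measure sensitivity to the setup itself.

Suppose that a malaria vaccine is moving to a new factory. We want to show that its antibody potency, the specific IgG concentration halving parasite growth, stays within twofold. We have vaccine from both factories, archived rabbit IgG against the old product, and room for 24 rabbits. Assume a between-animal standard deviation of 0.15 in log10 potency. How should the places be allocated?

Giving every place to the new product resembles adding more trios. It buys apparent certainty while each product remains tied to one cohort, so we might confidently pass a poor product or fail a good one.

Identically vaccinated rabbit cohorts can differ two- to threefold, on limited evidence and for unknown reasons. That could consume the whole margin, and re-assay cannot remove it. Randomize one batch into ten rabbits per product and four negative controls. The 95% half-width is then t × s × √(2/n) = 2.10 × 0.15 × √0.2, or 0.14, well below the margin of 0.30. Archived animals add nothing to n. Compare them with their original readings to detect drift, and then with the fresh old-product group to detect a cohort or lot effect.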